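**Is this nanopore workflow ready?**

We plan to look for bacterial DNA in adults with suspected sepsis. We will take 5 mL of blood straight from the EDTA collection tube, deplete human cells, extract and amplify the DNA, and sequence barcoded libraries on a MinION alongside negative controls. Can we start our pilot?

**Best answer**

You have extra chemistry upstream of a sensitive detector, and its residues can lower the signal. Solvent used to clean blood extracts for a glutathione assay, for instance, can lower the readings, probably by lingering in the sample and inhibiting the measuring enzyme.

Depleting flagged blood cultures can likewise ruin flow cells, probably through carryover. It is a poor bargain there because growth has already made the DNA mostly microbial, leaving only about 1.6-fold to gain.

Your blood, however, is never incubated. Nearly all its DNA is human, and without depletion you would sequence little else. This is the kind of specimen that needs the step, so keep it and run your pilot as planned.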